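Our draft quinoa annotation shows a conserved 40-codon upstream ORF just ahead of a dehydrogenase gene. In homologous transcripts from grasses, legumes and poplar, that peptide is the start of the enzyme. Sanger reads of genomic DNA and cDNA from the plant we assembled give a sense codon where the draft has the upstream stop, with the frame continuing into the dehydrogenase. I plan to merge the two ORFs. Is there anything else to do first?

Correct the draft sequence and merge the ORFs. Fusions in distant species can mislead when a gene makes both transcripts with a separate upstream ORF and fused splice variants, since real regulators can be fused about a quarter of the time. That calls for comparing the fused fraction with those of known regulators. Your Sanger reads, however, show that the separating stop exists in neither the DNA nor the RNA. An assembly error split one coding sequence, so annotate the peptide as the enzyme's N-terminus and attach the reads as evidence.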